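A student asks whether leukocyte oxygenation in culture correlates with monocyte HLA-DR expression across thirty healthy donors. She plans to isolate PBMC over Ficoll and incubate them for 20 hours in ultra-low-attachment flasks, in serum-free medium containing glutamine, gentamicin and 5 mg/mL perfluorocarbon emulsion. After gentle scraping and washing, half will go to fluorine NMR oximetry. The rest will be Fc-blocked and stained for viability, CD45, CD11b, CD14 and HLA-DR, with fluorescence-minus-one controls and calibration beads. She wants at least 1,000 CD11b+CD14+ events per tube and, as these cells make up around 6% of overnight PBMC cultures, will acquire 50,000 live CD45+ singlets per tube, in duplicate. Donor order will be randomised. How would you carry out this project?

Every donor's HLA-DR value depends on finding enough monocytes after labelling. Fc blocking, fluorescence-minus-one controls and beads support the staining, but none shows whether cells have gone missing from the gate. With 50,000 events she needs a frequency of at least 2%, so what is her expected 6% based on? Nothing suggests it was measured with emulsion present, and monocytes, as the main phagocytes in PBMC, are the cells most likely to be affected.

That is grounds for doubt, but it cannot predict a large loss from a chemically inert label. It took measurement to show that overnight labelling can leave around a tenth of the usual CD11b+CD14+ frequency, even in viable cultures scraped from low-attachment flasks. The cause is unknown and the size is not firmly established. A drop like that would put her well short of 1,000 events, even with duplicates pooled, and the remaining cells might not be typical.

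I would start by splitting PBMC from three or four donors into labelled and unlabelled cultures, harvesting them identically and counting the monocytes recovered. That will show how much of the population her HLA-DR reading represents. She should then run the thirty donors with acquisition set to stop at 1,000 CD11b+CD14+ events, provisionally staining enough for roughly 350,000 live singlets per tube.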